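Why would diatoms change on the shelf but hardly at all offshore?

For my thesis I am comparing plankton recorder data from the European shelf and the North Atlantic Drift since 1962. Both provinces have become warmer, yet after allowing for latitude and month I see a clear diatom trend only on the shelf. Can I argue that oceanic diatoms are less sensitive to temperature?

Not yet, because their exposure may differ. Shelf tows tend to track provincial warming, whereas in the Drift you should expect sampled temperatures to stay level or fall, even with your covariates.

For each province, fit `temperature ~ factor(month) + centered_latitude + year` to a full temperature grid, then to that grid's towed cells and months, aggregated and weighted like your diatoms. See whether the year slopes agree, given their intervals.

If the offshore pair disagrees, your contrast could reflect where the ships went. Present it as a finding about those locations, without ranking sensitivities.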